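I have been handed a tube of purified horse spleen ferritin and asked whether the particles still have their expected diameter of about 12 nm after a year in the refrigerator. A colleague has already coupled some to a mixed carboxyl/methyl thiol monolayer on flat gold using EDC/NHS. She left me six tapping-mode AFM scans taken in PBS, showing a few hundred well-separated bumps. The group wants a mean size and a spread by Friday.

Before measuring, I should ask whether the attachment could have changed the size. That happens with exosomes and other soft vesicles. Hydrophobic contact and direct amide bonds probably pull their membranes flat, and large ones may burst or never attach, leaving a misleadingly small population. For such samples I would start with mica coated with poly-L-lysine and glutaraldehyde.

Ferritin, however, is a rigid protein cage. It has no bilayer to spread or rupture, so its height should depend little on which of these surfaces holds it. The existing scans will do.

I will level each image with the particles masked, pick about 100 isolated ones, and measure each peak relative to the surrounding monolayer. Because the cage is nearly spherical, its height gives its diameter. The widths will be inflated by the tip, and the particles are too close to the tip's own size for a simple geometric correction, so I will leave widths out. I will report the mean height, standard deviation and histogram, and compare them with the expected 12 nm.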